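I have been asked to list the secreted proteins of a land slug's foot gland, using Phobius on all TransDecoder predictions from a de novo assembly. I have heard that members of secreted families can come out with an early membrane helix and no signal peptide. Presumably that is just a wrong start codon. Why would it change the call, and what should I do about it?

The effect itself is real: it occurs among ribbon worm proteins resembling toxins, and a single-pass filter discards them. I am getting ahead of the evidence on the cause, though. My best guess is a start placed too far upstream, which would move the signal peptide's hydrophobic core inward and make it look like a membrane helix. But some of these proteins could really be anchored, and a changed call after editing would not settle that.

I will pull out the early-helix proteins lacking signal peptides before filtering, cut each back to the methionine nearest its helix, note the new start and run Phobius again.

Mine is a slug proteome with no selection by homology, so I need independent evidence that the edits make sense. I will align a sample of the changed proteins with curated homologs. If those are secreted and begin near my new methionines, I will put this step ahead of the filter and add the proteins that gain signal peptides to my first-pass list as putatively secreted.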